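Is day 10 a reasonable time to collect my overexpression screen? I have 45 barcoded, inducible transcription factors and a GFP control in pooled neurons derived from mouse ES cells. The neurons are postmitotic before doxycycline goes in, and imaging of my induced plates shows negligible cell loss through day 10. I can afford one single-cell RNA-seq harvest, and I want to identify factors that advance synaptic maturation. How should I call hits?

**Best answer:** Yes, collect on day 10.

Long induction causes trouble when the responding cells become scarce before you sample them. That happens in ES cells growing in serum plus LIF, where potent factors change expression within a day, and their carriers then divide slowly or die while undifferentiated cells expand. Such pools need harvesting at about 24 hours.

Your neurons have already stopped dividing, and they survive the induction period. No group can outgrow another, and death is not removing responders. Maturation also takes time, so a one-day sample could miss the changes you care about.

Use an ordinary endpoint analysis.

1. Dissociate replicate cultures gently on day 10, processing GFP and factor-bearing neurons together.
2. Assign barcodes, remove doublets and damaged cells, and record how many neurons represent each factor.
3. Normalize expression and drop the 45 screened genes, so that overexpression itself cannot create a hit. Compute about 50 principal components.
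4. Find each neuron's distance d from the GFP centroid. Convert it to (d − mean)/SD, using the mean and standard deviation of the GFP neurons' own distances.
5. Test each factor's scores against GFP with a Mann–Whitney test, accepting adjusted P < 0.01. Check that the replicates agree.
6. Repeat with synaptic and immature-neuron gene sets. Distance has no direction, so confirm that mature markers rise and immature ones fall. A stress response can also move cells away from controls.
7. Retest the leading factors one at a time, ideally with electrophysiology or synaptic staining. To learn whether an effect lasts, remove doxycycline and measure again later.

Rank the confirmed factors by how far they shift the maturation genes in the right direction, and show their cell counts alongside. Your single harvest is well spent at the endpoint you chose.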